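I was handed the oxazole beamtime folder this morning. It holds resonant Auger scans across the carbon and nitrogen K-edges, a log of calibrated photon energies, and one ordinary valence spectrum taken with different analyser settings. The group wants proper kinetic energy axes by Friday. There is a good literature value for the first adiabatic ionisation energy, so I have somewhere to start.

That value will calibrate the ordinary spectrum. Can I carry it over to the resonant scans? Only if I can still clearly identify the origin. The nuclei move while the core hole exists, so the first visible peak could be vibrationally excited. My kinetic energies would then be high by perhaps a few tenths of an eV, differently in each scan. Matching onsets won't rescue me, since those change shape too.

What I really need is the band that keeps its envelope best, even a broadish one. I'll match resolutions and lay each isolated participator band over its direct version at every photon energy, with height and offset free. From the steadiest measurable band I'll pick a prominent peak and read its direct binding energy, BE_ref. With its resonant position as KE_ref, each axis gets (hν − BE_ref) − KE_ref added.

There's little evidence to say which band will win, so I'll choose afresh at nitrogen. If my corrections follow the absorption profile at fixed settings, I should suspect the reference is moving.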